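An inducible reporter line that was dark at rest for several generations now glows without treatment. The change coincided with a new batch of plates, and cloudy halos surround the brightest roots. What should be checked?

Check for microbial contamination first. Cloudy halos around the brightest roots suggest bacteria or yeast living on root exudates, and these can activate reporters that respond to defence, stress or hormones. They may have come with the plates, or with seed or solutions used at the same time.

Look at a halo under the microscope and streak some onto LB and a fungal medium such as PDA, with a sample of clear agar for comparison. Keep these at 25 to 28 °C for two to five days, alongside a few unopened new plates. A clear unsown plate is not proof of sterility, since some microbes only grow visibly near roots.

The most useful experiment is to sow the same freshly sterilised seed on the suspect batch and on independently prepared medium, including wild type and an induced control.

- If halos and signal follow the new plates and the streaks grow, discard the batch, replace stocks added after autoclaving, and check the autoclave cycle and pouring area.
- If halos appear on both media, suspect the seed or sowing solutions. For Arabidopsis, use 70% ethanol for a minute, about 1% fresh hypochlorite for ten minutes and five sterile rinses, or go back to an older seed lot.
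- If signal follows the new plates but you find no microbes, check the recipe, pH, agar lot and possible inducer carryover. Roots change the local pH, which can affect mineral precipitation in badly made medium.
- If wild type glows too in a fluorescence assay, you are seeing autofluorescence from stressed roots or microbes. Some pseudomonads make a diffusible pigment that is obvious under UV.

Only if the line stays bright on clean, correctly made medium would I investigate the line itself, by comparing it with an earlier generation. Meanwhile, set aside data from the affected plates, including seedlings without halos, because their baseline may also have shifted.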